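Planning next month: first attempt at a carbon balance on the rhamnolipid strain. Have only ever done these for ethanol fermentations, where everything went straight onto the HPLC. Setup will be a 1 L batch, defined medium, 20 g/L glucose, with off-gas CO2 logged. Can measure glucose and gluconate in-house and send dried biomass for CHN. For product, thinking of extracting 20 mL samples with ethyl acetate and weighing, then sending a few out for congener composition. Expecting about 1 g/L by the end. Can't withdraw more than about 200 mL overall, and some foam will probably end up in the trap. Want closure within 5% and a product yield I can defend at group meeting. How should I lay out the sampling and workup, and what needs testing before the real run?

I'd put most of the effort into CO2 and biomass. Glucose supplies 8 g of carbon, so 5% is 0.4 g, while 1 g of rhamnolipid holds only about 0.6 g. Closure therefore won't validate the yield, which needs its own checks.

Take six 20 mL samples, including time zero, and about eight 3 mL samples for glucose, gluconate and OD, leaving a reserve. Use the large samples' pellets for washed dry weight and CHN, and do triplicate 100 mL extractions after the run ends. Log all withdrawals and additions, and balance in grams of carbon.

Adjust supernatants to pH 3, correcting overshoot with NaOH, extract three times and dry to constant weight. Too much or too little acid can trap product in a layer between the phases, lowering the weight even when the water is depleted, so keep any such layer for analysis. You'll have at most about 20 mg per sample, so early points will be rough, and coextracted material inflates them. Request quantitative rhamnolipid content as well as congener ratios. Rinse down the trap and headplate, and analyse that material separately for product and cells.

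Beforehand, test spike recovery from spent medium in the organic phase itself. The best pH may vary with strain and medium, so compare pH 2, 3, 4 and 5. Also run blanks with any antifoam, calibrate airflow and the analyser, and check CO2 recovery by acidifying a known amount of bicarbonate in the vessel. Correct for inlet CO2 and dissolved inorganic carbon.

Freeze supernatant for total organic carbon analysis. It will reveal missing soluble products such as 2-ketogluconate, a likely gap with Pseudomonas.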